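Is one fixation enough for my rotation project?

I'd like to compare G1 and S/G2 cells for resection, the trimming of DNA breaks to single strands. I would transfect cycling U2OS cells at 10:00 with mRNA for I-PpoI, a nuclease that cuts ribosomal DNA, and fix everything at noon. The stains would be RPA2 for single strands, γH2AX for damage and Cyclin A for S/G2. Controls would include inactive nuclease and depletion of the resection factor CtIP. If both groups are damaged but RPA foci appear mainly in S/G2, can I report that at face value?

**Best answer:** The detail that matters is the interval from 10:00 to noon. You are fixing 2 hours after transfection, which suits this question, so yes.

Single fixations cause trouble when they come late. In U2OS and RPE-1 cells transfected with I-PpoI mRNA, resection is mostly an S/G2 event during the first 2 hours, but G1 cells begin showing it by about 4 hours, more noticeably in RPE-1. Someone fixing only at 6 hours could therefore see a weakened difference or miss it. Your cells will be fixed before that becomes an issue.

Carry out the experiment as you designed it.

1. Transfect the active and inactive nuclease mRNAs in parallel, and fix both at noon.
2. Stain for RPA2, γH2AX and Cyclin A, and image all coverslips with the same settings.
3. Divide the cells into Cyclin A-positive and Cyclin A-negative groups, which stand for S/G2 and G1.
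4. Identify damaged cells by γH2AX in and around the nucleoli, where the ribosomal DNA sits. A cell that was never cut tells you nothing about its ability to resect.
5. Count RPA foci in the same region, and calculate foci per damaged cell for each group.
6. Judge each group against its own background on the inactive nuclease coverslip, and then compare the groups.
7. Read your CtIP control. Depleting CtIP strongly reduces RPA foci after I-PpoI cutting, and that drop ties your signal to resection.

In the outcome you describe, G1 cells would have breaks yet little RPA, while their S/G2 neighbors would have both. That is the comparison you need. Keep your single noon fixation, and report such a result as resection being largely confined to S/G2 at 2 hours after transfection.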